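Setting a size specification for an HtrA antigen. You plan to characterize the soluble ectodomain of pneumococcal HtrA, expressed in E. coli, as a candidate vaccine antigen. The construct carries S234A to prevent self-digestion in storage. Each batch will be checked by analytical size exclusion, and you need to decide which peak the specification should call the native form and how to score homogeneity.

Purify the active wild-type ectodomain before writing the specification. Its activity in vitro is low enough to allow this. It elutes as a monomer, whereas S234A gives both hexamer and monomer with no substrate added. A specification built on the familiar HtrA trimer would fit neither protein, and one built on the mutant alone could enshrine the hexamer as native.

Confirm that the wild type is intact and active. Run both proteins on one calibrated column in the same buffer, at matched loads covering the concentrations you will use. Reinject each peak to see whether it redistributes, since that determines whether collecting one peak can give you a homogeneous product. Resolve doubtful masses by light scattering.

The hexamer's origin is unsettled, and stripping and refolding the mutant is not a proven cure. Any other inactivating change would need its own comparison.

Where the profiles differ, define the construct's resting state from the wild type. Report the hexamer fraction separately as a size variant of the mutant antigen, and track it in every batch.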